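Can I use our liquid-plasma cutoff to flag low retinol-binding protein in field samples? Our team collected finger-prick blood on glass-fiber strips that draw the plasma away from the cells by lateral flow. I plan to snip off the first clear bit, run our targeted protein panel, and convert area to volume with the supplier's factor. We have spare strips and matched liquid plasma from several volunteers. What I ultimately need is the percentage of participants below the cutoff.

You would probably count too few people as low. The clear band adjoining the red cells can yield close to twice as much protein per area as the rest, lifting low samples above your cutoff. An absence of hemolysis does not rule this out.

The main fix is where you cut. Measure from the red-cell edge, drop the first 5 mm, and extract the full width between 5 and 20 mm as one piece, staying inside the plasma. Hold that position constant, because recovery still tapers. Support for this window is narrow, so first compare unnormalized recovery in successive 5 mm sections, using triplicate strips from at least two volunteers.

Next, calibrate that window's microliters per square centimeter against your liquid plasma, and calculate volume as area times that factor. If all proteins move together between replicates, multiply each response by mean total protein divided by that strip's total protein. Retain the raw values, since scaling across people erases real protein differences that could matter to your classification.

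Apply the cutoff only after confirming a coefficient of variation below 20% and strip-to-liquid agreement for retinol-binding protein across several donors.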